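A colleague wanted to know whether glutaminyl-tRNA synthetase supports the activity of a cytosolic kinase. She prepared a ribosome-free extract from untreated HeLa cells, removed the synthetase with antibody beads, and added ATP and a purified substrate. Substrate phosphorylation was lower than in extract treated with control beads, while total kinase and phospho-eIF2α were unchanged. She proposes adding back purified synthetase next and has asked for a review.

**Review:** The add-back is the right next step. When living cells spend days short of a synthetase, protein synthesis can fall severely despite normal phospho-eIF2α, and it must be measured before a signaling change is interpreted. Here the enzyme was removed after lysis from an extract without ribosomes. Neither sample was translating, so a difference in translation cannot explain the result. She should add the purified enzyme alongside a buffer control and compare phosphorylated over total substrate. Rescue would argue against the beads having simply removed some other necessary factor.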